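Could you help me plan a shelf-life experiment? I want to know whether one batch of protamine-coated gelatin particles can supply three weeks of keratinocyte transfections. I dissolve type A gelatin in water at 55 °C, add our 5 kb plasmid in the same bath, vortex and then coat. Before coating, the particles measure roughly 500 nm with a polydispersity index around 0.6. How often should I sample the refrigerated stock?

Most people would start by sizing that stock weekly, but they would be tracking particles that were poorly formed from the outset. Adding DNA at 55 °C can more than double the diameter and greatly broadens the distribution.

Remake the batch, dissolving hot but bringing gelatin and plasmid to 37 °C before combining them. Confirm that the size drops, since gelatins differ. Before coating, stabilize the particles with four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes, which requires no crosslinker. Then refrigerate, checking size and transfection on days 0, 3, 7, 14 and 21.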